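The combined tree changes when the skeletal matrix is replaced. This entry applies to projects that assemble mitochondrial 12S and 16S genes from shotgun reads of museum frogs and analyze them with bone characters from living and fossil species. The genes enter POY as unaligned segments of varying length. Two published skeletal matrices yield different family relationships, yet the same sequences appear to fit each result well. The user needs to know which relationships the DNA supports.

Anchor the alignment in mitochondrial rRNA secondary structure, and declare all securely homologous sites prealigned. Leave only doubtful regions free, one per fragment, with unrelated helices kept separate. Otherwise, whatever the sequencing platform, direct optimization can reshuffle bases to suit each skeletal matrix, making conflicting DNA look compatible even when all costs are equal.

Rerun with both matrices, and compare against trees from the fixed sites alone and all the DNA alone. This remedy is only lightly tested, and bone characters can still sway the free regions, so inspect any remaining differences.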